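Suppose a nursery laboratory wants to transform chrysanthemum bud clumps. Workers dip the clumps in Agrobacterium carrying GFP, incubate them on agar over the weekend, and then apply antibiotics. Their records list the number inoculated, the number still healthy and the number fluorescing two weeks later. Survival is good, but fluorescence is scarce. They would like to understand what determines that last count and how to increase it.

A clump is counted only if it survives and expresses the delivered gene. For a co-culture lasting t days, the scored fraction is therefore F(t) = S(t) × E(t), where S is survival and E is expression among survivors.

Longer contact can raise E, while bacterial overgrowth lowers S. A weekend suffices only if E rises early. In Impatiens walleriana clusters, E stays low until about day six, so stopping early preserves tissue that is mostly untransformed.

With S high and F low, the shortfall here lies in E. It follows that the workers should try more time while protecting S. Restricting moisture restrains the bacteria, so they should replace agar with filter paper holding about 40 µL of inoculation medium per 100 mm dish.

The formula cannot locate chrysanthemum's optimum, and the sparse impatiens evidence may not carry over. They should test three, five, six, seven and nine days, twice, with four ten-clump plates each. Measuring F on one fixed day after inoculation, they should choose the shortest duration near the peak that still gives healthy shoots.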